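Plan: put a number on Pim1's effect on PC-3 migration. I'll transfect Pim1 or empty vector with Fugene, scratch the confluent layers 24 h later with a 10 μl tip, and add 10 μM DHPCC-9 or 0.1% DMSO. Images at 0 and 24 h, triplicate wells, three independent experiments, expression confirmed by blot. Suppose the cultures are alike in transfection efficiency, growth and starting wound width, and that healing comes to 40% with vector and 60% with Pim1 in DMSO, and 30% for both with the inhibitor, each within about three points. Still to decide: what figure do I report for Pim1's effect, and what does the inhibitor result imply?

The first thing I'd consider with a kinase like Pim1 is whether extra cell division fills the scratch. To explain 60% closure against 40%, the Pim1 cultures would need a substantial growth advantage within 24 hours, which is only about one PC-3 doubling time. Your cultures grow alike, so division may contribute to closure in every well, but it doesn't explain the difference. Matched starting widths also mean that the percentages can be compared directly.

The other question is whether 30% in both inhibitor groups is a floor imposed by sick cells or by off-target effects. General toxicity severe enough to erase a 20-point difference should show up in growth, and yours is comparable. The treated cells also retain three quarters of the vector control's closure, so they are far from immobilized. Some off-target action at 10 μM remains possible, but it mainly affects how you read the smaller drop in the vector cells.

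I would report that Pim1 overexpression increased wound closure at 24 hours by 20 percentage points, from 40% to 60%, which is 1.5-fold or a 50% relative increase. If your three points are independent errors on each mean, the difference carries roughly four points of uncertainty, though you should calculate the actual interval from the three experiments. This is the effect on the transfected culture as a whole. With DHPCC-9, the Pim1 advantage falls from 20 points to about zero, which supports its dependence on Pim kinase activity. The fall from 40% to 30% in vector cells is consistent with endogenous Pim kinases contributing to basal migration, although it can't be assigned to Pim1 alone because the compound inhibits the other family members too. For that reason, don't report the 30-point drop from 60% to 30% as the overexpression effect.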